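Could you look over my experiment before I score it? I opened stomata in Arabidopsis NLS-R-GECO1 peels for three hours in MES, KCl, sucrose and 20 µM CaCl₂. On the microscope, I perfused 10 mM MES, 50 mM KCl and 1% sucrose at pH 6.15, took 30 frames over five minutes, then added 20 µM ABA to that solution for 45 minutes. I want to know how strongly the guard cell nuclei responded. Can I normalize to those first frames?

Yes, use those frames. Nuclear baselines become unreliable when they are recorded in full opening buffer, whose 20 µM CaCl₂ can drive fluctuations despite the high potassium. Your peels received calcium only while the stomata opened. The perfusion solution had none added, so that concern does not apply.

For each nucleus, average the 30 frames to get F₀ and calculate (F − F₀)/F₀. Count rises and falls of at least 0.5 as peaks, provided that this clears your noise. Report the area under the curve too, since ABA responses are irregular.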